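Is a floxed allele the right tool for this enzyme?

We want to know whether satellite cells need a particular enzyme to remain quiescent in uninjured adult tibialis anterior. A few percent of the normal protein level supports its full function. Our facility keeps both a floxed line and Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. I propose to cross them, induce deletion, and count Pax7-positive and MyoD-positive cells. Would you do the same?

Yes, make the cross. With that TVA line, it is reasonable to ask whether a viral hairpin could save the breeding. When partial depletion is informative, people can lose time by discounting RCAS for its preference for dividing cells. Injected by tail vein, it labels enough satellite cells in the uninjured tibialis anterior of those adults to score a knockdown. Because labs don't all see the same thing, anyone taking that route should first verify usable, TVA-dependent labeling, mostly in cells that haven't divided.

What settles your case is that a few percent of the protein is enough for function. Hairpins leave residual protein, so even an excellent knockdown could look normal whether or not the enzyme matters. You need a null, and I would get it as follows.

1. Check that removing the floxed region is expected to abolish activity, without leaving a functional shortened protein.
2. Breed mice with one copy of Pax7-CreERT2 and two floxed alleles. Use Cre-positive animals with wild-type alleles as controls, ideally littermates, so that effects of the driver are shared.
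3. Give both groups the same tamoxifen course as adults, and leave the muscles uninjured.
4. Confirm recombination in sorted satellite cells. Whole-muscle DNA mostly comes from other nuclei and would hide the deletion.
5. Allow existing enzyme to turn over, and verify loss of protein or activity with an assay sensitive to small amounts. This is the most important check for your target, because a recently deleted cell may still hold enough to function.
6. Count Pax7+ cells and the MyoD+ fraction blind to genotype. Consider both, since activated cells can differentiate or be lost before harvest.
7. Recheck deletion at the final time point, because cells that escaped recombination can mask a phenotype.

There is no reason to spend mice on a viral pilot for this question. Set up the conditional knockout.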